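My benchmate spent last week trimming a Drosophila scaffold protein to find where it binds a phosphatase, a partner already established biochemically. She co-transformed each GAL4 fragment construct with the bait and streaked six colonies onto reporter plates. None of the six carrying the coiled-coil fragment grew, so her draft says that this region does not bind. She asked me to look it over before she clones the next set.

That conclusion is premature. Zero of six is compatible with a responding fraction as high as 39%, and authentic interactions can sit around 5–20%. That range comes from only one pair and its fragments, so she should measure her intact scaffold's fraction first. She should then patch 100 coiled-coil colonies separately, with matching numbers for both empty-vector controls, and tally reporter-positive patches among viable ones. Pooling would erase this information. An excess over controls that recurs in a new transformation supports binding even if most patches fail, and a pull-down should follow.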